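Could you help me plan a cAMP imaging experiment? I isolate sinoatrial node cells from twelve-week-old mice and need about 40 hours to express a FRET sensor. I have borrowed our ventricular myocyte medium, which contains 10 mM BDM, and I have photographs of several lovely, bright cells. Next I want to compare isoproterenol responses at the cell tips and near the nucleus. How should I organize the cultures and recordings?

First, replace the BDM with 20 µM (S)-nitro-blebbistatin, which keeps cells both long and spindle-shaped. Your comparison depends on that geometry. In BDM, the population shortens and rounds by 40 hours much as it would without a contraction blocker, while still offering a few lovely photographs. Ordinary blebbistatin at about 6.5 µM holds length, but costs some spindles and adds fluorescence that interferes with FRET.

Plate on laminin with the new drug and 10% serum. After four hours at 37°C, change to serum-free medium containing the drug and your vector. Wash the drug out before recording.

Labs have had mixed results, so check this on about three isolations first. Divide each among the new medium, your old one and an unsupplemented control. Photograph random wide fields at 0 and 40 hours, recording midline lengths, cells per field and elongated cells as a percentage of all cells, round ones included. Compare action potentials with those of fresh cells too. Once shape and firing hold up, begin your regional cAMP measurements.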